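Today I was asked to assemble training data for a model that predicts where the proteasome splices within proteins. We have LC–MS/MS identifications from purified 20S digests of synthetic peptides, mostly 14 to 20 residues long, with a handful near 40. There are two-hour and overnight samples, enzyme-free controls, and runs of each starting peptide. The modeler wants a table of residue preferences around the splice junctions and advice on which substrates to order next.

If I tabulate every junction, the model will partly learn where our peptides happen to stop. Terminal fragments need only one cut and probably feed splicing preferentially. Around half of end-containing products are spliced, versus about 13% of internal ones, so our short substrates exaggerate splicing.

I will take the two-hour samples to limit re-entry and subtract the controls. That can leave false junctions from impurities that the enzyme has cut. I therefore need to search the starting peptides for faulty precursors, especially deletions, and drop products sharing their junctions. Influential products get confirmed with independently synthesized substrate.

Next I will set aside anything carrying the substrate's first or last residue in either partner, flag ambiguous mappings, and build the table from internal products. I should warn the modeler that this may cost about 70% of our spliced identifications. Resampling whole substrates will show how stable the preferences are.

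I will recommend ordering long substrates. Their overall spliced share should be lower despite the extra pairings, but they supply the interior we need.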